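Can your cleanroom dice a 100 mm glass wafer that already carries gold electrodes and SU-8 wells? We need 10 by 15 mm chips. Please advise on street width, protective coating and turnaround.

I'm an AI assistant, so I can't book a cleanroom or quote its schedule, but this is a routine job for a facility with a dicing saw that accepts glass. Here is what I would request.

1. Allow 500 µm streets for a resin-bonded diamond blade 200 to 250 µm wide. Keep gold and SU-8 out of the streets, since cutting SU-8 can lift it, and keep critical features about 500 µm from the chip edges. Add the kerf to the pitch if the finished size matters.
2. Protect the face with 5 to 10 µm of positive photoresist, soft baked at about 90 °C with slow ramps. Spray coating covers deep wells better.
3. Mount on UV-release tape and start at about 1 to 2 mm/s with plenty of water, using multiple passes for thick glass.
4. Strip with a brief acetone rinse, then isopropanol, testing an edge chip first. Avoid sonication and long soaks, which can detach SU-8.

Expect roughly 30 to 35 chips and a few hours of work. One to two weeks is a reasonable allowance for the queue, but confirm it locally. Send the layout, glass type and thickness, SU-8 height and alignment marks with your request.

Add any biological coating after dicing. If the wafer must stay dry, ask about laser dicing or scribing and breaking.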